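Small fly larvae, stalled after one moult, are what stay with me from today's reading. When their hormone synthesis is broadly weakened, extra cholesterol gets them that far, probably using what enzyme activity remains. Scoring this as rescue wrongly blames cholesterol supply. A later stage exposes the shortfall.

I also read about stem cells frozen in hydrogels. They can look healthy the day after thawing and then falter in growth and secretion, probably from delayed injury after rapid cooling. Both assays flatter their subjects by setting the pass mark below what is really needed.

Now for my own task.

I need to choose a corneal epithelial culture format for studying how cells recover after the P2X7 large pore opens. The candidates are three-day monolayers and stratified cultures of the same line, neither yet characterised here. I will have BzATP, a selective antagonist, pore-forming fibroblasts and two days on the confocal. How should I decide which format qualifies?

I am setting a pass mark too, and a lenient one will admit cultures with only partial function. Taking up ethidium, a small dye, would be the equivalent of one moult or one day's survival. I might choose the convenient monolayers and study recovery from something that never happened. In my reading the remedy was mostly to look later, whereas I need a bulkier probe.

Ethidium counts can match a pore-forming control in cells that exclude TO-PRO-3, so they can't qualify either format alone. Stratification can let some apical cells admit the larger dye, but the evidence is from a single line.

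I'll test both dyes on both formats and the fibroblasts, with vehicle, 100 µM BzATP, and BzATP plus antagonist. I'll image every few seconds for at least 20 minutes at 37°C, leave out shedding cells, and compare onset times and positive fractions. A format qualifies only with antagonist-sensitive entry of both dyes.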